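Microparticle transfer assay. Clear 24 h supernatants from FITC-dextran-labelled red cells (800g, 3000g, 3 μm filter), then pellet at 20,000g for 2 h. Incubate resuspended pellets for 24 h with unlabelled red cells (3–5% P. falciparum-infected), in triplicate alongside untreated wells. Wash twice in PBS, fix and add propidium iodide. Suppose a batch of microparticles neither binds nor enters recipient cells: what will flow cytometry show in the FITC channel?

If I imagine getting a false positive while my untreated wells look clean, the cause must have arrived with the pellet, which those wells never receive.

My first suspect is free FITC-dextran in the residual supernatant. To fool me, it would have to stay on the cells through two washes. But dextran is very hydrophilic and adsorbs to red cells only weakly and reversibly, and the small carryover is diluted on resuspension and again at each wash. Mature red cells do not endocytose, and the parasite's permeability pathways admit small solutes rather than dextrans. I would expect a negligible signal.

Could labelled donor cells have slipped through instead? Red cells can squeeze through 3 μm pores, but the 800g and 3000g spins should already have removed nearly all of them. Any surviving ghosts would appear as rare, separate events, usually with low scatter, without shifting the recipients. Unbound microparticles will mostly leave with the low-speed washes, and the rest fall below the red cell gate.

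I therefore expect FITC at background, essentially overlapping the untreated wells, in both the propidium iodide-positive infected cells and the negative uninfected cells. Any autofluorescence from fixation or parasites will be matched in the corresponding untreated population.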